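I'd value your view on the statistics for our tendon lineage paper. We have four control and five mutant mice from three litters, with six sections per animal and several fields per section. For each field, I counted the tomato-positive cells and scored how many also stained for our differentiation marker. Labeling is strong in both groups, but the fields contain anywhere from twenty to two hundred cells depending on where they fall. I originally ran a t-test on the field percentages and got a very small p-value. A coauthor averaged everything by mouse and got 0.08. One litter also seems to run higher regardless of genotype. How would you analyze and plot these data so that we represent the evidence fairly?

Your coauthor is closer, because genotype varies between mice, so your sample size is nine. The field-level t-test treats correlated fields as independent and exaggerates the evidence.

I'd sum marker-positive and total tomato-positive cells for each mouse and calculate one proportion, so a twenty-cell field doesn't count as much as a two-hundred-cell one. Then fit a linear model to the nine values with genotype and litter as fixed effects, using logits if the proportions approach zero or one. Three litters are too few to estimate a random effect well.

- Check that each litter contains both genotypes. Adjusting may then sharpen the comparison, whereas a single-genotype litter tells you nothing directly about genotype.
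- If cell totals differ greatly between mice, use a binomial mixed model with the same fixed effects and random intercepts for mouse, section and field. Its default p-values can be optimistic with nine animals, so use a parametric bootstrap.
- Plot one large point per mouse, colored by litter, with fields faintly behind and the adjusted difference and 95% confidence interval alongside.

Settle on the primary analysis before running it, and report the unadjusted result too. If the interval includes zero, describe the estimate as uncertain rather than claiming no effect. Should the paper depend on it, add a fixed number of new litters, sized for the smallest difference that matters. More sections will help very little.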